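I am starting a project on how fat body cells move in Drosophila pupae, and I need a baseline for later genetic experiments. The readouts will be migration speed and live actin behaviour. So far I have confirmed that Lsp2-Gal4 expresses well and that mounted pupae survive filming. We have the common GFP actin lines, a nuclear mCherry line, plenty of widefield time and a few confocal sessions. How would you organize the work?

Use LifeAct-GFP, because it does not significantly change speed in these cells with your driver, whatever its reputation elsewhere. Utrophin-GFP slows them and produces dense, stable meshwork, thick bundles and internal rings. GMA-GFP also changes speed, apparently reducing it, but lacks those abnormalities. Choosing by image quality or past use in fat body could therefore give you a distorted baseline.

Then check your own line as follows.

1. Make two genotypes with Lsp2-Gal4, one expressing nuclear mCherry alone and one also expressing LifeAct-GFP. The nuclei let you measure both in the same way.
2. Start with about 20 pupae of each. Film for three hours on the widefield microscope at low magnification, from roughly 16 hours after puparium formation.
3. Keep body region and frame interval identical. With frames 90 seconds apart, expect around 3 µm/min in the head and thorax and a little over 2 µm/min in the abdomen. Five-minute sampling gives lower values.
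4. Track nuclei automatically in Z projections, repair errors and discard tracks shorter than 90 minutes.
5. Divide path length by duration and average within each pupa. Calculate bias = (reporter speed / control speed) − 1, with a confidence interval based on pupae. Judge it against the effects you hope to detect, which may be only 15%.
6. On the confocal, image cells moving mainly horizontally every 30 seconds for 20 minutes. Look for roughly two waves per cell, peaking at the rear, and a shifting meshwork over only part of the cortex.

Accept the line only if the dynamics are normal and the bias is acceptably small. If you can manage just one genotype, keep LifeAct-GFP and describe the speeds as those of reporter-expressing cells.

The evidence covers one cell type, stage and driver, and expression level may contribute. A nonsignificant difference does not establish harmlessness, so repeat the check whenever you change tissue, driver, insertion or fluorophore.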